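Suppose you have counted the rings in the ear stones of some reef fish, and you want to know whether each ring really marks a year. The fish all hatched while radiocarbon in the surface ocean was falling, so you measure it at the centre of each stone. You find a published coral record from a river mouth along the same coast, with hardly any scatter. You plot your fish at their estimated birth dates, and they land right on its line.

Those fish could still be underaged. Little scatter tells you nothing about whether the coral shares their level. If it runs high, it reaches each value later than the fish did, so matching ages are too young. Five per mil costs roughly two years. You might expect the river to pull the coral down, but such corals can read high too. So measure it. Mill the edges of local archived otoliths with known capture dates, subtract their Δ14C from the coral's for the same years, and divide by the annual drop. A positive answer estimates the years you missed.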